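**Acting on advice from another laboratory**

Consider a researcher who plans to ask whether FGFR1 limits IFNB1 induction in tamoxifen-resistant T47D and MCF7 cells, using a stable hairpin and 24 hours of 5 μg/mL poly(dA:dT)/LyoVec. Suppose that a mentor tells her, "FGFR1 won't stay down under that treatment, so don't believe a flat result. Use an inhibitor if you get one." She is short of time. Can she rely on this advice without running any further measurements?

She can rely on the warning about the transcript, but she still needs to measure it. Under these conditions, hairpin-silenced FGFR1 mRNA returns part of the way in resistant T47D and all the way in resistant MCF7. Its level in control-shRNA cells is unaffected. Neither a resting knockdown nor a steady control therefore shows that depletion lasts.

The advice cannot tell her how much silencing survives with her own hairpin and cultures. Nor does returning mRNA prove that functional protein returns in time to hide anything. Knockdown still clearly enhances IFNB1 in the T47D line, and in the fully restored MCF7 line it clearly raises stimulated STING1, although IFNB1 shows only an upward trend. An inhibitor is a sensible next attempt, with no assurance that it will uncover an effect.

The procedure is short, and its first stage uses RNA that she will already have.

1. For each cell line, collect control and knockdown cultures after both mock treatment and stimulation.
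2. Amplify FGFR1 and a stable reference gene from the same samples as IFNB1.
3. Within each treatment, find how many cycles later FGFR1 appears in knockdown than in control cells, after correcting for the reference. With efficient primers, a gap of three cycles means that one eighth remains, one cycle means half, and no gap means no depletion.
4. If stimulation shrinks the gap, blot for FGFR1 at early, middle and late points in the response, and add a culture treated with LyoVec only.
5. If the blot shows protein returning, move first to the acute inhibitor or a knockout, since neither depends on RNA interference.

She should put FGFR1 on every harvest qPCR plate. Where depletion holds, she should keep the hairpin and interpret IFNB1 as usual. Where the transcript has returned, she should call a flat result inconclusive and proceed to the blot.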